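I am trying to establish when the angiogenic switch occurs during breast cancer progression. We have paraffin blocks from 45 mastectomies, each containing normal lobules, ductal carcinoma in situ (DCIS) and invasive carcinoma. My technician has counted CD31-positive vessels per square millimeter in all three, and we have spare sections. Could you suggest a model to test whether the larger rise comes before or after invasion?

Check your normal baseline before fitting anything. Most capillaries in normal lobules can stain for CD36 without detectable CD31 or von Willebrand factor (vWF). Carcinoma vessels are mostly CD31-positive and CD36-negative, and vessels around DCIS span both patterns. A change in markers could therefore look like an angiogenic switch. Results differ between laboratories, so test this on a few of your blocks first.

1. Stain spare sections for CD36 and CD31 together, in separate channels. Include vimentin to help exclude CD31-positive plasma cells, and set thresholds against controls without primary antibody.
2. Titrate CD31 on lobular capillaries. Expression there may be low, and bright arterioles do not show that you can detect it.
3. Outline intralobular, interlobular and lesion stroma separately. Choose fields by anatomy, because CD31 hotspots can bypass capillary beds.
4. Exclude adipocytes by shape, since they also carry CD36. Confirm that CD36-only structures are vessels by looking for single-file red cells, a laminin sheath and continuity with CD31-positive vessels.
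5. Count each vessel carrying either marker once, merging CD36-positive pericytes with their vessel. Density is (CD36-only + CD31-only + double-positive vessels) / area.
6. For each stage, calculate m = CD36-only vessels / all vessels. CD31 alone inflates a lesion-to-normal ratio by (1 − m in lesion) / (1 − m in normal), which could approach threefold, depending on your assay.

Now fit the combined counts with a negative binomial mixed model, using stage as a fixed effect, patient as a random effect and log area as an offset. State which normal compartment is your reference. Compare the normal-to-DCIS rise with the DCIS-to-invasive rise, and repeat across plausible staining thresholds.

Report the three vessel classes alongside the model. If their shares change while total density holds steady, you have evidence of a change in phenotype without a rise in vascularity.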